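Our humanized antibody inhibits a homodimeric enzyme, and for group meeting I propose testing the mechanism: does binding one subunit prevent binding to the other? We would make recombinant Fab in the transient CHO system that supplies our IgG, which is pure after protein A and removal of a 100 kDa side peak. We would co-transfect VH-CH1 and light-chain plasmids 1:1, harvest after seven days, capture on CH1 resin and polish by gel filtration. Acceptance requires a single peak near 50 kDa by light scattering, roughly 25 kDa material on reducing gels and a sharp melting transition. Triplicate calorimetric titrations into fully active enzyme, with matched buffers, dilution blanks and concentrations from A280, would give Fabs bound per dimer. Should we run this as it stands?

So we're trying to tell one Fab per dimer from two, which means we need the concentrations of binding-competent enzyme and Fab. The enzyme is fully active, and matched buffers and blanks handle stray heats. A280 should be good to within about ten percent, far short of twofold. But it counts all protein, so is everything in that 50 kDa peak really Fab?

Light-chain dimers are the usual worry, and CH1 resin should let those flow through. It would retain VH-CH1 dimers, though. Normally we'd dismiss them because the cell holds back heavy chains until a light chain pairs with them. Does ours obey that rule? Our IgG has a 100 kDa side peak after protein A, which is just what two heavy chains without light chains would give. That doesn't identify it, but it makes secretion of unpaired heavy chain a real risk for this antibody, and a 1:1 plasmid ratio wouldn't prevent it.

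Would we notice the equivalent in the Fab prep? A VH-CH1 dimer would weigh about 50 kDa, co-elute with Fab and run near 25 kDa when reduced. It could melt sharply too, so it might pass every acceptance test while probably binding no enzyme.

And that would matter. If half the protein were inactive, a true stoichiometry of one would read as two, and we'd reject the mechanism when it was right. Even a quarter would give an awkward 1.3, and triplicates would simply reproduce the error.

So I wouldn't run it quite as written. Let's add a light-chain affinity step, kappa or lambda as appropriate, after CH1 capture so that we select for both chains, and confirm the heterodimer by non-reducing intact mass spectrometry. Then we can titrate as planned.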